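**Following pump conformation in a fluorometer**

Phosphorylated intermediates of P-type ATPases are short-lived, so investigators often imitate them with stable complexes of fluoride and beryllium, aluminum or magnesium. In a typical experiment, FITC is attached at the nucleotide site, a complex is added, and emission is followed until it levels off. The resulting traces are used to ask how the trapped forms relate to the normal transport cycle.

Only two of these complexes belong in the routine comparison. Aluminum fluoride can cause strong, apparently nonspecific quenching of FITC, which is easily mistaken for a distinct conformation. The customary blanks conceal this, since neither unlabeled membranes nor fluoride-free samples contain dye and complex together. Enzyme inhibition does not authenticate the signal.

**Procedure**

1. Reserve aluminum fluoride for structural analysis or radiolabeled antagonist binding.
2. Suspend labeled membranes at about 7 µg/mL in stirred, potassium-free buffer with 1 mM MgCl₂ (pH 7.0, 37 °C). Set excitation to 495 nm and emission to 515 nm.
3. Generate the reference state, true E2P, with 5 mM MgCl₂ and 5 mM phosphate. Expect a gain of roughly 8%, half complete in about 20 seconds.
4. Give a new sample 1 mM BeSO₄ and 4 mM NaF. Expect a similar gain within seconds.
5. Give a third sample 5 mM MgCl₂ and 10 mM NaF. Expect a loss of similar size, half complete in a little over a minute. Follow it for at least seven half-times.
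6. Correct for drift and dilution, evaluate 100 × (plateau − baseline)/baseline, and compare each value with the reference.
7. Look for agreement within about twofold between optical half-times and those of inhibition or phosphorylation. Measure activity with p-nitrophenyl phosphate, because the label prevents ATP binding.
8. Challenge free dye and denatured labeled membranes with each full mixture. Monitor pH, as fluorescein fades in acid. Aluminum fluoride is acceptable only if neither responds at a fully inhibitory concentration. Do not subtract its effect, which may differ between free and attached dye.

**Interpretation and limits**

Brightening is consistent with the actuator domain shielding the dye, and dimming with separation of the actuator and nucleotide domains. Neither reports on the luminal gate. The expected values apply to gastric H⁺,K⁺-ATPase, and the quenching chemistry is unsettled. Repeat the checks for other pumps, other dyes or lower aluminum concentrations.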